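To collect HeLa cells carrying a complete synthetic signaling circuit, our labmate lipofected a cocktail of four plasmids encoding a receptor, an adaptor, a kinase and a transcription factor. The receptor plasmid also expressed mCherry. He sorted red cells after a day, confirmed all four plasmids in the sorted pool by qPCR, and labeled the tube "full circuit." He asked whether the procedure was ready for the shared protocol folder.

Put a distinct reporter on each of the four plasmids and sort only live singlets positive for every one. As written, the procedure could fill about half the tube with cells lacking detectable expression of some component. The qPCR offers no reassurance, since even a cell expressing nothing can contain thousands of copies.

The revised protocol needs four single-plasmid samples for unmixing and four controls that each omit one plasmid, to fix the threshold for the omitted color. It should record all-positive and any-positive percentages separately and include a purity check after sorting.

He should also plan for a smaller harvest, with something like a third of expressing cells qualifying. That figure has a narrow basis and may differ in HeLa cells, so he should pilot both a fixed DNA total and a full dose of each construct, checking yield, brightness and toxicity. The higher dose will probably harm more cells without raising the complete share. The pilot's four-color yield tells him how many dishes to seed.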